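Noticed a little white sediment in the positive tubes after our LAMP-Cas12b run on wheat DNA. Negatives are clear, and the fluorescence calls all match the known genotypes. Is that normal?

Yes, that's normal. It's almost certainly magnesium pyrophosphate, which forms because LAMP releases a lot of pyrophosphate as it makes DNA, and this precipitates with the magnesium in the buffer. It's the same material that turbidity-based LAMP assays measure.

With clear negatives and calls that match the known genotypes, there's nothing to change or rerun. Keep scoring by fluorescence, since the sediment only shows that amplification happened, while the Cas12b signal tells you the target sequence is there. The amount can vary, so a good positive won't always have any you can see.

If you photograph the tubes, a quick spin will settle it out of the way. Bag and bin them unopened afterwards, because they hold enough amplicon to contaminate later runs.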